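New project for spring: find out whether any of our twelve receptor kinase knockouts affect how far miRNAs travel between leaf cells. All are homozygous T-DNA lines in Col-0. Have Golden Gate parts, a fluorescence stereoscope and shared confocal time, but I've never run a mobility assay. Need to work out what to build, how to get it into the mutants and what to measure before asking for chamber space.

I'd build ATML1:amiR-SUL in Col-0 and cross it into all twelve knockouts. It makes an artificial miRNA in the epidermis, which must cross secondary plasmodesmata to bleach the mesophyll. Also request the existing SUC2:amiR-SUL line and start crossing that meanwhile. Its yellow vein halos report spread from companion cells, but partly reflect phloem delivery, so alone it could miss a local defect. ATML1 is less established and tests one interface, so keep both.

Compare several single-locus ATML1 lines and choose a fertile one with pale blades and green veins. Validate it with mesophyll-expressed P19 (CA1 promoter), which captures arriving miRNA and should reduce bleaching, while a binding-defective version should not. Crossing keeps the same insertion in every background, whereas separate transformations would confound genotype with expression level.

Genotype the F2 and keep homozygous mutants and wild-type siblings, then pick F3 families that bleach uniformly. About one F2 plant in sixteen will be homozygous at both loci if unlinked, so sow around 100 per cross, keeping even faintly bleached seedlings. PCR is safer than antibiotic selection, as T-DNA markers often go silent. SALK and similar insertions can also silence 35S-driven transgenes, which matters for any later sensor.

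Photograph rosettes at about three weeks from 15 to 20 plants per genotype, randomised across trays, in two or three sowings. Score yellow area fraction blind, looking for partial regreening with ATML1. For SUC2, add halo width on the same leaf, checking vein density and cell size. Chlorophyll fluorescence on the stereoscope may sharpen the boundaries. A hasty mutant is a useful reduced-spread control for SUC2.

Any hit needs amiR-SUL levels checked by northern or stem-loop RT-qPCR, plus endogenous miRNA targets, since altered production or activity also changes bleaching. If levels are low, a mesophyll/epidermis miRNA ratio below the ATML1 parent's still suggests impaired movement. A second allele or complementation then ties it to the kinase. Confocal time can wait for hits, when I'd count cells silenced for a UBQ10 nuclear GFP sensor by an epidermal amiRNA. Carboxyfluorescein movement across the leaf or SUC2:GFP would test general permeability. Redundancy means negatives won't exclude a role.

Ask for about fifteen months of space, including six to establish the line: two or three trays for crossing, then roughly a dozen per reporter at the F2 and assay stages. Staggering the parental sowings by a week will help flowering overlap.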